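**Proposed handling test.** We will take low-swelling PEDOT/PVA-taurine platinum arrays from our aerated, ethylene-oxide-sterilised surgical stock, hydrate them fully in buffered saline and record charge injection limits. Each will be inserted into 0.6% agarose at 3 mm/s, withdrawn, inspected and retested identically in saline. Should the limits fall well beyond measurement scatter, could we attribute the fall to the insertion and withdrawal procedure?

**Colleague's comments.** A paired difference can be assigned to one operation only if no other treatment shares the interval. For this coating, the likely intruder is drying with ethylene oxide sterilisation, which can cut the injection limit without an early change in storage capacity. Against a freshly fabricated baseline, that loss would masquerade as handling damage.

Your arrays come from sterilised stock and are fully hydrated before the first reading. Any processing loss is already included in both measurements, so this is the appropriate baseline. I would expect little change in agarose, but a clear fall could reasonably be attributed to the procedure. Run it as proposed, averaging sites within each array and comparing each array with its own starting value.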